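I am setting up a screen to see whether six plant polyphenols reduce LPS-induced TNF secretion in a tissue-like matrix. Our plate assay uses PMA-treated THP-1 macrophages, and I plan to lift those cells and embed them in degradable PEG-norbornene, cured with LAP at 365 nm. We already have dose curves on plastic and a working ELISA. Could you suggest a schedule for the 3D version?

Move the PMA treatment to after casting. THP-1 macrophages lifted from plastic can survive poorly under curing conditions that monocytes tolerate, possibly because they are more sensitive to radicals. Dying cultures would leave little TNF for your compounds to suppress.

1. Suspend untreated monocytes in precursor at 5 million cells/mL, with 2 mM LAP.
2. Cure thin 30 µL gels for two minutes at 10 mW/cm².
3. Give each gel 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours. Keep a few without PMA.
4. Wash at least twice, then add compounds and LPS in PMA-free medium.
5. Express TNF per viable cell, so that toxicity does not pass for an anti-inflammatory effect.

Results vary between laboratories, so validate your gel before screening. Count live and dead cells in confocal stacks on days 1, 3, and 7. Also release cells with collagenase and measure CD11b and CD68 by flow cytometry. They should resemble your plate macrophages more than the untreated gel controls.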